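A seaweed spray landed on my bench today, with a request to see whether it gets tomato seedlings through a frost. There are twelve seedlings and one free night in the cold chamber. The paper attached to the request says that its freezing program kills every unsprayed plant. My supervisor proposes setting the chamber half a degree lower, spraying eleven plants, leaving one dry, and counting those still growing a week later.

I should randomize six seedlings to the spray and six to water, then freeze them together. Until I know how many plants stand behind "kills every unsprayed plant," I must allow that it was one. Even half a degree colder, perhaps half of mine could live unaided. A solitary control would then die on a coin toss, making a useless spray look protective. I will judge the spray against my own controls with Fisher's exact test. Six each can reveal only a dramatic benefit, so an unclear result means growing more plants.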